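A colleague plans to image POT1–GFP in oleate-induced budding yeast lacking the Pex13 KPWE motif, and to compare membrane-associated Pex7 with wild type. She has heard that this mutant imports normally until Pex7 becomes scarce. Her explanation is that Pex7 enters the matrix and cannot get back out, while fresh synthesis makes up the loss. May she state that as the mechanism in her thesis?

No, she can only offer it as the likely explanation. The effect itself is solid: this mutant looks normal at native Pex7 levels, yet has a pronounced PTS2 defect with about tenfold less, where wild type still imports. Its Pex7 also accumulates in the membrane fraction. However, complexes stalled on the way in would pellet too, and compensation by synthesis is unproven. She should image both strains at native and matched, tenfold lower Pex7, keep the fractionation, and add protease protection before assigning a location. Her claim should be that the motif is required when Pex7 is limiting.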